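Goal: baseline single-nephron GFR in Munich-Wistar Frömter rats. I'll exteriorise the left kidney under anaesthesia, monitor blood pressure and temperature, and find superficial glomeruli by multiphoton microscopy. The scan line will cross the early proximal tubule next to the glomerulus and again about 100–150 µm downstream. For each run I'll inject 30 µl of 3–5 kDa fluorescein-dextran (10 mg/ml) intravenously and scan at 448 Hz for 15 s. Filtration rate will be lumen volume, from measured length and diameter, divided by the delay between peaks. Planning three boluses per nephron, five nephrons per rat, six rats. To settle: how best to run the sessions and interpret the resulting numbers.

The method measures early proximal flow, which equals filtration rate provided little fluid leaves before the second crossing. Could reabsorption make the result depend on where that crossing sits? The rat proximal tubule reabsorbs roughly 2–4 nl/min per mm, so 100–150 µm loses about 0.2–0.6 nl/min. Against a flow of roughly 30 nl/min, that is 1–2% at the far end and about half as much averaged over the segment. Dextran uptake is negligible during a transit lasting a fraction of a second, and the calculation uses peak timing anyway. No correction is needed, and the second crossing can go wherever the lumen is clearest within that range.

For scale, a lumen 20 µm wide and 125 µm long holds about 39 pl, giving a delay of roughly 80 ms at 30 nl/min. That spans about 35 lines at 448 Hz, which is ample. Diameter deserves the most care because it is squared: a 1 µm error changes the result by about 10%. Measure it at several points, and trace length along the centre of the lumen.

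In each session, let the preparation stabilise, hold temperature near 37°C, replace fluid losses and record pressure with every run. Start scanning just before a quick, consistent injection, and let the tubular signal clear between boluses. Fifteen boluses total only 0.45 ml, plus any flush. Smooth both intensity traces identically, and repeat runs spoiled by movement or a pressure change.

Proceed as planned. Calculate π × (diameter/2)² × length ÷ delay, multiplying µm³/s by 0.00006 to obtain nl/min. Average the three boluses per nephron, then the five nephrons per rat, and report the mean and SD with n = 6. The result is the baseline single-nephron GFR of superficial nephrons in these rats under anaesthesia.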